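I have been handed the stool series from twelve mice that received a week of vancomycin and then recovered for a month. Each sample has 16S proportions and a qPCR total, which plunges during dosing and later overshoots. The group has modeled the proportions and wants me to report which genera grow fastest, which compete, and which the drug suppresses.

Proportions hide total load, so a log-ratio Lotka-Volterra fit treats it as constant. Load multiplies only the interactions, which tempts me to doubt those first. Yet growth rates are what can lose all agreement with an absolute-abundance fit. Interactions hold up fairly well, and drug effects best.

I will divide the qPCR totals by their overall mean and compute the variance. If it is near or above 1, I won't rank genera by relative growth. The evidence is thin, especially far above 1, so I will also fit absolute abundances and compare.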